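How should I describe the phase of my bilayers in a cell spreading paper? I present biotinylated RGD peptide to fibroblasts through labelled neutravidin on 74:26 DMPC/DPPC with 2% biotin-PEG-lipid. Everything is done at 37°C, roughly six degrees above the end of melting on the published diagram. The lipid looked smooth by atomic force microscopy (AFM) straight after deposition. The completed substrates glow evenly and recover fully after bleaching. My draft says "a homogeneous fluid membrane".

That wording could assign one phase to a surface that has two. Neutravidin binding can apparently induce gel domains a few degrees above the melting range, and both your diagram and your scan describe lipid without protein. The domains are too small for ordinary fluorescence imaging, and anchors diffuse around them, so recovery proves only that the fluid is connected.

Here is how to settle it. Step 2 matters most.

1. Make your mixture, several neighbours spanning about 60–90% DMPC, and pure DMPC as a fully fluid reference. Keep the support, anchor fraction and temperature identical, and confirm similar protein loading by fluorescence.

2. Take AFM images about 3 µm wide of your bare mixture at 37°C. Introduce neutravidin into the liquid cell at the loading your fibroblasts encounter, leave it for about an hour, and image again. Look for new domains a few hundred nanometres across or smaller.

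3. Bleach the labelled protein on every composition. The mobile fraction is R = (final − postbleach)/(prebleach − postbleach). With a brief, uniform circular bleach, D = 0.224w²/t, where w is the radius and t is the recovery half-time.

4. Plot D and R against composition and find where D levels off. Plateau D with R near one is consistent with a single fluid phase. Lower D with R near one suggests obstacles in connected fluid. The drop may be only 10–20%, so use replicates. If both fall, the fluid is becoming disconnected.

5. Test whether the features are protein clusters by imaging coated pure DMPC. Also check whether they vanish on warming and return on cooling, as gel should.

6. If your conclusions require one phase, move well inside the plateau. With your present data, write "mobile ligands in a connected fluid phase that may contain gel nanodomains".

The evidence for this effect is narrow, gel identity is inferred, and the mechanism is unknown, so rely on boundaries you measure yourself.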